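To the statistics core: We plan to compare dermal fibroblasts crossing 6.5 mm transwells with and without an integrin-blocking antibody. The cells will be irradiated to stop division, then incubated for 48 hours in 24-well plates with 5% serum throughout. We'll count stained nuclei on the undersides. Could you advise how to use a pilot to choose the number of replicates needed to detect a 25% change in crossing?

Unequal proliferation is the usual objection to a two-day assay, but your cells won't divide. My concern is that you measure one of two places where the target could end up. When a condition changes how material divides between the kept and discarded portions, the reading changes even if the total doesn't. Lipid chemists meet this when they remove fat with hexane: ceramides partly leave with it, and more leave as the methanol layer they keep gets wetter.

Your kept portion is the membrane, and an antibody against adhesion receptors could shift cells from there to the well below. Crossing would read low, and you might report inhibition where there is only a weaker grip. More replicates would just make that error more precise.

Carcinoma cells can cross and then fall off in long assays with serum on both sides, so check whether your fibroblasts do before fixing a sample size. In both pilot groups, lift the inserts gently, count viable cells in the lower medium, then fix the floor with 70% ethanol and count it. Scale field means to about 1.9 cm² for the floor and 0.33 cm² for the membrane. Unless the lower wells are nearly empty in both groups, base the replicate calculation on the variation in underside, floor and floating cells summed.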